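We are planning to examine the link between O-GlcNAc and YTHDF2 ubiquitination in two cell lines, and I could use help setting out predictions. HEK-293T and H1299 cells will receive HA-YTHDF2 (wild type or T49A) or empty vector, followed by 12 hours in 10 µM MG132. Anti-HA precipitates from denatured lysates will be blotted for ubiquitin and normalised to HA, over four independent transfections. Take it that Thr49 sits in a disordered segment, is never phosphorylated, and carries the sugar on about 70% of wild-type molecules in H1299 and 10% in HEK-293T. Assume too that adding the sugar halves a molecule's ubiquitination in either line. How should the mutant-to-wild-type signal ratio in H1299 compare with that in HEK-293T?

The readout reflects ubiquitin attached to precipitated material per unit of HA-YTHDF2, averaged over molecules with and without the sugar. Ubiquitinated binding partners could add signal, but denaturation largely removes them, and empty-vector lanes reveal bead and antibody background. Twelve hours of MG132 could deplete free ubiquitin and compress differences, although it is unlikely to reverse them.

A more specific concern is that alanine might alter ubiquitination independently of sugar loss. Thr49 is disordered and never phosphorylated, so there is no fold or phosphate to lose, and no acceptor lysine is removed. Any intrinsic effect shared by both lines would also multiply both ratios equally and cancel in their comparison. To mimic the predicted result, it would have to be almost 50% stronger in H1299, which nothing here suggests. If the sugar did nothing, the two ratios should be alike, and probably near one.

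Setting the ubiquitination of a sugar-free molecule to 1 within each line, wild type in H1299 gives 0.30 + (0.70 × 0.5) = 0.65. Wild type in HEK-293T gives 0.90 + (0.10 × 0.5) = 0.95. T49A gives 1 in each.

The mutant-to-wild-type ratio should therefore be higher in H1299, about 1.54 against 1.05 in HEK-293T, a difference of roughly 1.46-fold. The H1299 increase should be detectable, whereas the 5% increase in HEK-293T will probably disappear into blot variation. An apparently unchanged HEK-293T signal is thus what the model predicts.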